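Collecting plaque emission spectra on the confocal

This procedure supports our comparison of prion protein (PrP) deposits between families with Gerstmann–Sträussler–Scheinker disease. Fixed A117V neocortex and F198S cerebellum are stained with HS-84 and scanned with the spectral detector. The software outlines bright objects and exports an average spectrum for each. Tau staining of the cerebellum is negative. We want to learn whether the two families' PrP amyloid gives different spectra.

1. Establish what is fluorescing before comparing spectra. HS-84 and pFTAA label A117V plaques, yet can skip F198S cerebellar cores and illuminate surrounding material, probably amyloid-β (Aβ). Automatic outlines could therefore compare two different proteins. Negative tau staining does not exclude this.
2. Prepare adjacent sections with HS-84, thioflavin S, mid-region PrP antibody and Aβ antibody for each donor. Terminal PrP antibodies would overlook cores. Reserve formic acid for immunostains, to preserve dye binding.
3. Run known HS-84-positive tissue alongside, so that darkness is interpretable.
4. Draw core outlines where thioflavin S and PrP agree, excluding Aβ rims, which thioflavin S can also stain. Transfer these outlines to the matching HS-84 plaques, because selecting by brightness discards dark cores.
5. Record centres and rims separately. Attribute a spectrum to PrP amyloid only where a confirmed core fluoresces. Otherwise, report "amyloid core, unlabelled by HS-84" and image it with thioflavin S.
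6. Double label rims for Aβ, since their identity rests on matching staining patterns. A different filament fold might explain dark cores, but that remains a hypothesis.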